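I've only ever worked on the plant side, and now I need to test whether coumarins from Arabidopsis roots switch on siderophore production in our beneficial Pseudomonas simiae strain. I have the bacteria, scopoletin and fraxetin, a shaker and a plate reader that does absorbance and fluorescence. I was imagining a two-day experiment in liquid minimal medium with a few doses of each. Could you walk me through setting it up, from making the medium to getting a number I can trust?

Measure pyoverdine, the fluorescent siderophore, correcting for scopoletin's overlapping fluorescence.

1. Mix, per liter, 6 g K2HPO4, 3 g KH2PO4, 1 g ammonium sulfate and 4 g succinic acid. Adjust to pH 7.0, autoclave, then add sterile MgSO4 to 0.8 mM. Store in plastic to limit iron contamination.
2. Grow three independent overnight cultures, wash, and dilute to OD600 0.02.
3. Add 0, 10, 50 or 200 µM coumarin, matching DMSO at 0.2%. Then add 0, 2 or 20 µM iron as freshly dissolved, filtered ferrous sulfate. Ferric chloride at 2 µM can leave controls already starved and induced, masking any effect. Include matching cell-free blanks.
4. Shake at 28 °C, reading OD600 and fluorescence (excitation 400, emission 460 nm) at 8, 24 and 48 hours.
5. Subtract blanks, divide by OD and compare with solvent controls. Strains may differ, so check that controls with 2 µM iron grow but barely fluoresce. Otherwise, titrate to the lowest iron concentration that keeps pyoverdine off.

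Confirm hits with a pyoverdine-negative mutant or pvdA RT-qPCR, because bacteria can alter coumarin fluorescence.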